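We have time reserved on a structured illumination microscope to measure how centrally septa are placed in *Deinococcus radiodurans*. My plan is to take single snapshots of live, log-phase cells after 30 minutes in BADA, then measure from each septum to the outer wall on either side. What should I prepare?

Bring Nile Red as well. Under your conditions BADA can leave septa dark inside a bright outer wall, and higher resolution cannot supply missing label. The membrane stain reveals the septa you would otherwise omit.

Shake cells at 30 °C in TGY2x containing 31 µM BADA. After 15 minutes, add 15 µM Nile Red, and at 30 minutes rinse in medium and image. Examine red separately, since its signal-to-noise is poorer. Take both the septal positions and the cell edges from the red image.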